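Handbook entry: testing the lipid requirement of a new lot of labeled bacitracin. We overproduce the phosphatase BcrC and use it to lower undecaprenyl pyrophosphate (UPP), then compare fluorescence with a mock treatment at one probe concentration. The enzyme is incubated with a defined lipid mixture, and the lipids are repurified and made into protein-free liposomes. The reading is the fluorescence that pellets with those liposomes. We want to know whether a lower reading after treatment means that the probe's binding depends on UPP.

The signal here comes from protein-free liposomes, so no living pathway stands between binding and the reading. BcrC overproduction causes trouble when it happens inside reporter cells, where it can weaken responses even to drugs with other targets while growth stays normal. Such experiments need shifts in the half-maximal dose and control drugs. In this assay the enzyme is only a reagent, and the ordinary comparison of treated and mock samples is appropriate.

1. Split one lipid batch into enzyme and mock reactions, and repurify both identically. This keeps handling losses comparable.

2. Confirm UPP conversion by thin-layer chromatography or mass spectrometry. An incomplete reaction leaves binding sites behind.

3. Prepare liposomes at equal total lipid, including a set made without UPP. That set measures background association with the membrane.

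4. Add the same probe concentration in the same zinc-containing buffer to every tube. Bacitracin needs a divalent metal ion to bind UPP.

5. Let binding reach equilibrium, pellet the liposomes, and read within the instrument's linear range. Include a tube without liposomes, because precipitated probe would also pellet.

6. Correct for lipid recovery, then calculate the fraction remaining as (treated − background)/(mock − background). This isolates the part of the signal attributable to UPP.

7. Repeat with independent preparations and report the mean and its uncertainty. Repeated readings of one tube miss preparation error.

If fluorescence falls toward background as UPP disappears, record that binding depends on UPP. No deletion strain or second sensor is needed for that conclusion.

The result applies to the probe and does not establish what a transporter senses in cells. Laboratories have had mixed results with changing target abundance, so check each new lot by restoring UPP to treated lipids and confirming that binding returns.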